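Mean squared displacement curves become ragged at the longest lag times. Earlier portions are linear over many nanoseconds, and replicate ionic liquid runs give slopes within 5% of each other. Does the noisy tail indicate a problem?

No, a ragged tail is normal. The longest lags have very few independent time origins, so their averages are noisy. A long linear region and replicates within 5% indicate good sampling for an ionic liquid.

Fit after the early subdiffusive regime, where the log-log slope is close to one, and stop well before the noise, typically at 10 to 20% of the trajectory length. Use the same window for every replicate, and check that shifting it modestly barely changes the result.

Divide each slope by six for the three-dimensional diffusion coefficient, then report the mean, the fitting window and the standard error across replicates. The regression's own error is too small because neighboring points are correlated. There is no need to extend the runs.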